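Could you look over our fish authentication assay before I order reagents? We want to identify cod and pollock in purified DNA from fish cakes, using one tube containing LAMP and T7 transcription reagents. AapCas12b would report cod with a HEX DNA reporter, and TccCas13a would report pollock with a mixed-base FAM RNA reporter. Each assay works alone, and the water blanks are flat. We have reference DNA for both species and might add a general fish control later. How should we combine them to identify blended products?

First find out whether pure cod reads as a blend. Activated AapCas12b can cut RNA reporters as well as DNA, including your mixed-base one, although it spares poly(U). Water blanks miss this because the enzyme stays inactive. Some labs use your pairing without apparent interference, so check before redesigning.

1. Run the intended mixture with abundant cod target alone and watch FAM. Also test each activated enzyme against each reporter at your working temperature. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. Include matching no-target reactions. If no crosstalk appears, keep your design.

2. If cod lights FAM, detect pollock with HheCas13a and poly(U), and give AapCas12b a poly(T) DNA reporter. HheCas13a does not always give a usable one-pot signal, so screen primers and guides and confirm that yours does. BrCas12b is no remedy, since it also cuts RNA.

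3. For a third channel, use TccCas13a with the mixed-base reporter. If Cas12b lights that channel, assign it only to your general fish control. Cod must then itself count as evidence of a valid sample, and a completely dark tube is invalid. TccCas13a cuts poly(U) somewhat, so lower that reporter's concentration if the control leaks into the pollock channel.

4. Start at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter and, where used, 1 µM poly(U) and 2 µM mixed-base reporter.

5. Run no target, each target alone and every combination, using synthetic targets to separate species from control. Subtract the no-target background and divide by each channel's highest corrected signal. Above all, abundant cod must leave the pollock channel at baseline. If a stray signal needs activated Cas12b and persists without Cas13a, change the reporter.

Evidence for the three-channel design is thin. Repeat the screen if you change buffer, temperature or Cas12 enzyme, and separately validate crude extracts and traces of pollock in excess cod.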